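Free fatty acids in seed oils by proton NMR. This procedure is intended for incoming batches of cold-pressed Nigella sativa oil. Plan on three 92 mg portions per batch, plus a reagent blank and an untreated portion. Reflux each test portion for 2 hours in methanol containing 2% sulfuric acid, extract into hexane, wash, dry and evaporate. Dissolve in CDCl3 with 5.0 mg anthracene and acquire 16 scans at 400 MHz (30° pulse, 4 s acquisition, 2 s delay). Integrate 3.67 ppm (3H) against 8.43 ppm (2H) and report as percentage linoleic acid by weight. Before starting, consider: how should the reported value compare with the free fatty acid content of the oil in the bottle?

Let's imagine that the number comes out badly wrong, yet the blank is clean, the untreated oil shows no methyl ester singlet, and our three portions agree. Where could we have gone astray?

We might suspect the anthracene, whose protons relax slowly. With a 30° pulse every 6 seconds, though, we would lose only roughly 5 to 10% of its signal, inflating the result by a similar proportion.

So we step back to the reflux. We need the 3.67 ppm signal to come only from free acids, but hot acidic methanol also transesterifies triglycerides, which make up most of the oil. Two hours should convert much or nearly all of them into identical methyl esters. The blank contains no oil and the untreated portion never meets the reagent, so neither reveals this. We would see it in the loss of glycerol signals at 4.1 to 4.3 ppm.

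The reported value will therefore be far too high, approaching total fatty acids, roughly 90 to 95% by weight at full conversion, whether the bottle holds 2% or 15% free acids. We should instead titrate untreated oil with KOH, potentiometrically if it is dark, or separate the free acids before methylating them.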